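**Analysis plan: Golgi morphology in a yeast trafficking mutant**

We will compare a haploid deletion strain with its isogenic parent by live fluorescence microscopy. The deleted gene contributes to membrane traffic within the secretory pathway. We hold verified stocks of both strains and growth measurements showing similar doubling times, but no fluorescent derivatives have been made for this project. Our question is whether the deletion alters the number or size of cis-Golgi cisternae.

**1. Review the phenotype before ordering primers.** We will list known transport defects and any calcofluor white or zymolyase sensitivity, thinning of the mannoprotein layer, or underglycosylation. Normal doubling time will not count as evidence that a tag is safe.

**2. Select a marker outside the affected pathway.** This decision matters most, because image analysis cannot recover unlabeled cisternae. Unless glycosylation and Golgi recycling are intact, we will exclude Anp1 and Mnn9. A mutant may not tolerate tags on these mannosyltransferase subunits. It may also fail to retain them in the Golgi, mimicking a loss of cisternae whatever the tag's size. Vrg4, which delivers their substrate, will be excluded with them. We will favor a protein previously tagged in our mutant, as Yol107w with 3×EGFP would be favored for ecm9Δ.

**3. Build the strains in parallel.** Each will receive the candidate cassette and, separately, a SEC7 control cassette. Failure confined to the candidate in the mutant will prompt a change of marker. Rare survivors will be set aside because they may carry suppressors or truncated tags.

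**4. Establish the compartment.** We will require colocalization with Anp1 in the parent and compare the candidate with late Golgi Sec7 in both strains. Any change of fluorophore will require fresh validation.

**5. Measure signal before morphology.** Using fixed acquisition settings, we will record background-subtracted total and punctate fluorescence per cell. If either falls in the mutant, a lower count will not by itself be reported as fewer cisternae.

**6. Compare and rescue.** We will summarize puncta number and size by independent clone, and attribute a difference to the deletion only if restoring the gene reverses it.

**7. State the limits.** The concern about tagging derives from one deletion in one background, and its mechanism and generality are unknown. We will call a fusion lethal only after tagging a heterozygous diploid and dissecting tetrads.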